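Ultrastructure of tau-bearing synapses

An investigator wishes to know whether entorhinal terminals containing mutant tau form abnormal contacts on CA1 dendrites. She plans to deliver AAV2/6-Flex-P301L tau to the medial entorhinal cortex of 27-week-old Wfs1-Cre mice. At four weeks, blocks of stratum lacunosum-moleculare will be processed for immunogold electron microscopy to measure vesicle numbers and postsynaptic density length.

The customary approach is to rely on the driver and trim straight to CA1, which discards the evidence of where else tau went. Even in Wfs1-Cre mice, injection at DV −3.7 mm directs tau into the dentate gyrus and leaves CA1 less well labeled. Use DV −3.3 mm, where CA1 labeling is strong and the dentate largely escapes.

Validate this by light microscopy. At AP −4.85 and ML +3.45 mm, test each depth in a few animals with a reporter and 700 nl of vector (about 3.3 × 10^11 genome copies/ml). Examine HT7, Wfs1 and reelin staining four weeks later.

Gold particles in a dendrite need not represent transfer, as CA1 pyramidal cells themselves express Cre. Hybridize sections for human MAPT mRNA, expecting clear entorhinal signal and positivity in roughly 5% of tau-containing CA1 cells. This supports transfer for most cells without proving it for any particular dendrite.

For unexpected dentate staining, check for ventral misplacement when the source neurons are Wfs1-positive, and for driver or vector nonspecificity when they are not. Start the electron microscopy cohort once the pilot confirms CA1 preference and infrequent direct expression.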